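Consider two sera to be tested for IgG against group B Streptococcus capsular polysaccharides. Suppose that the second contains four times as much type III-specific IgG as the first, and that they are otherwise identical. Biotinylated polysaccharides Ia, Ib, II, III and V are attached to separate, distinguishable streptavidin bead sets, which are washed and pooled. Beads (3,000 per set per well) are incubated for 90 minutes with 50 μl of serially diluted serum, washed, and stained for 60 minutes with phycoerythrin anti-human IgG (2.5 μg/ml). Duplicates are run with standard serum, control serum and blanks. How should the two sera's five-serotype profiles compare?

My first thought is whether sharing a well lets the bead sets affect each other. Could polysaccharide migrate between them? Biotin dissociates from streptavidin very slowly compared with these few hours, and washing before pooling removes free antigen. Any transfer should be far too small to give another set an appreciable type III signal.

Could the beads compete for antibody? The capsules share sugars, including terminal sialic acid, but type-specific IgG distinguishes their structures, and the extra antibody here is specified as type III-specific. Other beads would have to capture a substantial share of it to matter, which is unlikely. Any antibodies to streptavidin or the bead surface are identical in both sera.

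I also wonder whether brighter type III beads could exhaust the conjugate. At 2.5 μg/ml, it should be in ample excess over the IgG retained on so few washed beads. Type III beads could saturate in concentrated serum, but the dilution series handles that.

I expect the second serum to read about fourfold higher for type III, with Ia, Ib, II and V unchanged within assay precision. Its type III curve should reach the same signal at four times the dilution, although raw fluorescence at a single dilution may differ by less than fourfold.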